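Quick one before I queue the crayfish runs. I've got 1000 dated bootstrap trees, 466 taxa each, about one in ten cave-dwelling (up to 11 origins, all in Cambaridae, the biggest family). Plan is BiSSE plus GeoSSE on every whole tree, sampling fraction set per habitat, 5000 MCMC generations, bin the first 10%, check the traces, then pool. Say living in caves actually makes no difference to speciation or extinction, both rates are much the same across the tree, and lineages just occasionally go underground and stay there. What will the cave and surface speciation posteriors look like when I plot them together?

They should overlap, with a narrow surface peak sitting inside a broader cave distribution. You have about 420 surface tips but only about 47 cave tips, and up to 11 origins leaves roughly 35 to 40 splits within cave lineages. As a rough guide, that makes the cave posterior three or more times as wide, probably with a tail to the right because speciation and extinction trade off. Its peak may fall a little to either side by chance.

The thing that could pull them apart is having every cave origin in Cambaridae. BiSSE can credit a trait with rate differences that really belong to the clade it occurs in, so if cambarids diversified unusually fast for some other reason, caves could get the credit. But that needs background rates to vary across the tree, and you've specified that they hardly do. Being the biggest family doesn't itself imply a faster rate. Equal rates with occasional one-way transitions is a case BiSSE can represent directly, provided you leave the two transition rates free to differ and your sampling fractions are about right.

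So in your scenario, expect a wide cave curve overlapping the surface one, a return-to-surface rate piled up near zero, and a credible interval for cave minus surface speciation that will most likely span zero. Pooling across trees will broaden both curves somewhat without changing that picture.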